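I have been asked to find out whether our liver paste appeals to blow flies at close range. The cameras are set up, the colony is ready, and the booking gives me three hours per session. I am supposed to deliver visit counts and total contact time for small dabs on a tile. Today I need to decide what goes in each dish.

Ordinarily I would put water beside the paste, but that could set the bar too low. Flies may investigate any lasting, moist blob, and plain agar can occupy them about as much as food does. I will therefore pair the liver with an equal dab made only of agar and water, after confirming that it stays raised for three hours. I don't know how strongly blow flies respond to agar, so separate dishes will compare it with water. My claim about liver will rest on whether it outdoes the agar in its own dish.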